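Dear Mira,

A hasty reader, seeing unequal RNA from the two X chromosomes, concludes that most cells use the same copy. Yet some samples are lopsided on other chromosomes too, possibly from contamination or pooling, and their general imbalance gets mistaken for a fact about the X.

Likewise, disease genes look unusually connected beside random genes, partly because they come from biological functions with unusual connections. Controls with matching functions usually narrow the gap. In each case, a background trait contributes to the number and the interesting property gets the credit.

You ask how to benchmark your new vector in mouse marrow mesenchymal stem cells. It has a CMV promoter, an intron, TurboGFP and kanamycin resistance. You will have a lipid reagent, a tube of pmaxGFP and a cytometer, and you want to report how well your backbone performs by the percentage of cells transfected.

Your background trait is the reporter's brightness, which lifts weak expressers above the gate. Even related GFPs differ here: putting TurboGFP in place of pmaxGFP's own protein yields dimmer cells and fewer positives. Your backbone would look worse than it deserves.

You can't discard affected samples as the X researchers do, so match your control as the network analysts do. Clone your reporter, translation start included, into the pmax backbone. Transfect this, your vector and the original at equal molarity on separate days, with a nonfluorescent plasmid for gating. Judge your backbone only against the control carrying your own reporter.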